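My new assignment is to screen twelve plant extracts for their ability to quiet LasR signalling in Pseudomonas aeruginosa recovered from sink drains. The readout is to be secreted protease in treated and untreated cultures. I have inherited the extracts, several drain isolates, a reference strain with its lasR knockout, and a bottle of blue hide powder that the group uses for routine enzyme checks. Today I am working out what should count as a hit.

My readout has to fall when LasR stops working, so the substrate is the biggest decision. Even genetic loss of lasR can leave hide digestion looking normal in some strains, while showing clearly in a reference pair. An effective extract could therefore look useless in a drain isolate. I will judge hits on casein, which reports several LasR-regulated enzymes, together with elastin, which mainly reports LasB.

First I will grow replicate treated and solvent-only cultures for 24 hours, record OD600, and dilute their filtrates with medium to the same density equivalent. Each aliquot gets one thaw. Every run needs sterile medium, filtrate held at 95°C for 10 minutes, and whatever parent and lasR mutant pairs I can borrow.

Next, 30 µL of each sample goes onto a 6 mm paper disk on skim milk agar. After 16 hours at 37°C, I subtract 6 mm from the cleared diameter. Another 100 µL goes into 900 µL of 100 mM Tris with 1 mM CaCl₂ at pH 7.5, containing 10 mg of Elastin-Congo Red. That shakes at 37°C for a fixed time between 6 and 18 hours before I spin it and measure A495 against the blank.

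I will convert both readings to relative activity using dilutions of untreated wild-type filtrate. With samples coded, I will place cutoffs in the gaps between proficient and deficient controls, leaving room for replicate variation. A hit must take an active isolate below both cutoffs, and an unchanged hide reading cannot cancel it. Marginal or split outcomes get repeated, and persistent splits get reported separately.

The case against hide rests on limited work with clinical mutants, so I should compare the substrates in my own strains. I will also add extract directly to untreated filtrate, because simple enzyme inhibition could mimic an effect on signalling.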